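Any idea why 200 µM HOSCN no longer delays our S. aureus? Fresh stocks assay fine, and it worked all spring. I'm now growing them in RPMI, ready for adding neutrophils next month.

My bet is the switch to RPMI. S. aureus can grow straight through a dose in RPMI that stalls it in LB, so you may need double or more. The reason is uncertain, and the shift may vary by strain.

Split one fresh prep between your spring medium, your current RPMI and RPMI held at pH 7.2, using the same OD and an untreated control for each. Then work through these possibilities:

1. If only the spring culture stalls, titrate from 200 to 800 µM in RPMI with colony counts, or dose at a lower OD. The cells may be clearing it faster or tolerating it better.

2. Something may also be consuming the dose. Plain RPMI has only about 3 µM glutathione, but added cysteine, mercaptoethanol or serum can matter. Spike cell-free medium, follow it by TNB for 30 minutes against a medium blank, and omit any offending supplement during the pulse.

3. If controlling the pH restores the delay, use 5% CO2 or bicarbonate-free RPMI with 25 mM HEPES, which will also suit the neutrophils. With bicarbonate, RPMI can drift to pH 8 or above in an air shaker, leaving less of the uncharged HOSCN that enters cells. Pinkish-purple medium is a clue, but measure the culture's pH at dosing.

Should the spring medium fail too, restreak from the freezer and remake your TNB. Settle the final dose in the exact medium the neutrophils will need, including any serum, so you only calibrate once.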